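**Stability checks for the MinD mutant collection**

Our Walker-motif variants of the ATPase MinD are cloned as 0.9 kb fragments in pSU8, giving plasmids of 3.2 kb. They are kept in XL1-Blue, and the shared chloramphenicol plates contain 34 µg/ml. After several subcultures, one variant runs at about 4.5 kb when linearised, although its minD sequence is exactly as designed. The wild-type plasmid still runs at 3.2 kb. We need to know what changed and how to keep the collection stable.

An extra 1.3 kb with a correct insert points to IS10, which XL1-Blue carries in Tn10. In cells burdened by a cloned gene, chloramphenicol can select plasmids with this element between the cat promoter and coding sequence. Its outward-facing promoters are thought to improve resistance, so firmer selection is likely to make matters worse.

1. Pour separate plates at about 10 µg/ml and use the same concentration in liquid, starting at transformation. Even 25 µg/ml can favour the insertion. Go higher only as far as needed to stop untransformed cells growing.
2. Cut minD away from the vector, using enzymes with no site in IS10, to locate the extra DNA. Sound plasmids give 0.9 and 2.3 kb, affected ones give 0.9 and 3.6 kb, and mixtures give all three bands.
3. Run a PCR spanning the cat promoter and sequence it, because reads within minD cannot reveal the event. Look for IS10 roughly 50 bp ahead of the start codon, with a 9 bp duplication flanking it.
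4. Replace an affected line with a clean clone grown at the low dose, since milder selection does not undo the change.
5. Freeze stocks early, limit subculturing and retain the first DNA preparation. This leaves less time for enrichment and gives you a reference. A host verified to lack IS10 removes the source, but DH5α and DH10B cannot be assumed to qualify.
6. Establish the working dose by splitting a clean clone between 10 and 40 µg/ml and diluting 1:1000 every day for six days. Digest daily minipreps beside the starting DNA and a stable plasmid, such as empty pSU8. Evidence on dose is limited, so this check matters.
7. Screen every mutant, even under mild selection, and watch for deletions too. The wild type's stability is no guarantee, because a single substitution can change susceptibility.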